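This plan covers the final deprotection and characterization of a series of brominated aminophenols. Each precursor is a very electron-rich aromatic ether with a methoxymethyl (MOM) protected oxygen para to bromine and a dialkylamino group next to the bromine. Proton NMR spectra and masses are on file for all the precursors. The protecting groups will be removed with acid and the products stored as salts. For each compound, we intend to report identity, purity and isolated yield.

The choice of acid will matter more than adjustments to time or temperature. With this substitution pattern, HCl can produce the debrominated arene and an aryl chloride that is difficult to separate. We will therefore use HBr. The proposed explanation is that acid releases ring bromine reversibly, and when bromide is the only halide, bromine is the only halogen that can return. Experience is limited, so every precursor gets a small pilot reaction.

1. Cool a 0.1 M solution of the free base in dry methanol to −60 °C. Omit electron-rich scavengers, which could trap bromine.
2. Introduce acetyl bromide dropwise, using 0.30 mL per mmol, or about 4 equivalents.
3. Hold cold for 30 minutes, then allow about 12 hours at room temperature.
4. Verify completion and concentrate directly to the hydrobromide.
5. Inspect the crude LC-MS for debromination, 78 units below the ⁷⁹Br ion, and chlorination, 44 below with a 3:1 isotope ratio. Aromatic splitting alone cannot exclude chlorination.
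6. Calculate yield only after elemental analysis establishes the salt stoichiometry.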